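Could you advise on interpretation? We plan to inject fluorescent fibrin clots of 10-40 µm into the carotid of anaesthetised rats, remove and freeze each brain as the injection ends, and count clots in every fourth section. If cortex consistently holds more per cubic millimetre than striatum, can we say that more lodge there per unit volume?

You are using a single snapshot to count something short-lived, which can mislead if losses come first. Dog stem cell cultures, for example, produce blood progenitors that can disappear before a late harvest. Small fibrin clots in rats can similarly become undetectable in vessels and parenchyma within 24 hours, so next-day counts may say nothing about where they landed.

But clearance needs time in a living animal, and your design allows essentially none. Freezing the brain as the injection ends captures the initial distribution, before regional differences in removal could reshape it.

So yes, you could conclude that initial lodging is denser in cortex for this preparation and route. Keep your collection plan, divide each count by the tissue volume searched, and compare the two regions within each rat, treating animals as the replicates.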